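To learn how a polyketide synthase builds carbon chains, biochemists separate its domains and recombine them. The detached carrier domain can accept building blocks yet yield no product with a perfectly competent chain-extending domain, possibly because the two normally rely on being tethered. Dismantling a system can remove support that its parts need, making sound components seem defective.

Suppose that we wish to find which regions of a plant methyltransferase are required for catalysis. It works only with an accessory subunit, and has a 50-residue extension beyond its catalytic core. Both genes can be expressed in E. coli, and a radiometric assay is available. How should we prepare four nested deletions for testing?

Each deletion, like the excised carrier, is a piece of a larger machine. Made alone, it would also lose its neighbour's support, and any resulting inactivity would be blamed on the missing residues. The extension would be wrongly declared catalytic.

The match is imperfect, because here the support may be needed during synthesis. A shortened enzyme can be active when co-expressed with its partner, although it binds without working when the two are mixed after purification. The partner probably serves as a chaperone. Successful mixing with intact enzyme does not exclude this.

For the methyltransferase this is only a suspicion, so compare both routes. Co-express every deletion and the intact enzyme with the subunit, tagging the untrimmed end, and remove aggregates by gel filtration. Also purify each alone. Assay with saturating subunit, and divide each rate per enzyme by that of intact enzyme made the same way. Any deletion that works after co-expression lacks nothing essential for catalysis.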